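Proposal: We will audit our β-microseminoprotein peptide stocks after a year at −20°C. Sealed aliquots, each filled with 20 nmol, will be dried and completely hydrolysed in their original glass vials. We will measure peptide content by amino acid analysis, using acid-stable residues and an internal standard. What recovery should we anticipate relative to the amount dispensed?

Review: Loss to the vial walls is the customary objection, but hydrolysis in the same vial includes adsorbed material. I also considered whether something bound during storage could make the sample read low. That happens when a measurement depends on a function that the bound substance blocks. In killing assays, these peptides can appear dead after storage, probably through trace calcium, until EDTA is supplied.

Your measurement asks no function of the peptide. Hydrolysis breaks it into amino acids whether or not it carries calcium, leaving no activity to inhibit. Expect close to 20 nmol, within the method's normal error. Proceed with the standard analysis, and report the figure as content per vial.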